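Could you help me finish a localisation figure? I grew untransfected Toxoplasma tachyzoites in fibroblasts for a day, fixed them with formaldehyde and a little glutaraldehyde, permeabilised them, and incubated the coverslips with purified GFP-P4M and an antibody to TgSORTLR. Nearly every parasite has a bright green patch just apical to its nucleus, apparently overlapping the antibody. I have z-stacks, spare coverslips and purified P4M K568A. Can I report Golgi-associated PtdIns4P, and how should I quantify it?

Measure the overlap with TgSORTLR in the stacks you already have, because that marker is what identifies the compartment. If the overlap holds and the staining is specific, your reading is right.

A bright apical P4M spot is misleading when living parasites express enough probe to build a cluster of small vesicles full of dense granule cargo. Your parasites first met P4M after fixation, when trafficking had already stopped. The probe cannot have built this patch, so ordinary colocalisation is all you need.

1. Check that the stacks are unsaturated. Use single-label coverslips to exclude bleed-through and multicolour beads to confirm channel registration.
2. Outline individual parasites without using the green patch as your guide. Exclude host cytoplasm, since the host Golgi also contains PtdIns4P.
3. Subtract background and calculate the Pearson coefficient between the channels within each outline. Draw a line profile through the patch as well, to show whether the peaks coincide.
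4. Stain a spare coverslip with K568A at the same concentration and image it at the same settings. Loss of the patch supports binding through the lipid pocket. Omit the primary antibody on another coverslip to check the marker channel.
5. Note which parasites are dividing, because the Golgi elongates and duplicates, and two patches may then be perfectly normal.
6. Repeat with three independent cultures. Average within vacuoles and then within cultures, so that sibling parasites are not counted as independent replicates.

Keep fixation and permeabilisation constant throughout, since detergents can extract lipids and alter which membranes the probe reaches. For the same reason, weak staining elsewhere does not establish that the lipid is absent there.

If the controls are clean and the signals coincide, show both channels with the merge and report a PtdIns4P pool at the trans-Golgi.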